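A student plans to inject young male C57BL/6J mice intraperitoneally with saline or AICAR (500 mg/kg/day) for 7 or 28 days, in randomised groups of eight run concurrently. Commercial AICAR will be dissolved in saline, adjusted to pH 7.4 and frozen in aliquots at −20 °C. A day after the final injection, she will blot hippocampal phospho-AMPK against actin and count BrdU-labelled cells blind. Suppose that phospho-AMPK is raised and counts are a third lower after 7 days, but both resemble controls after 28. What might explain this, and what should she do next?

I'd first consider whether the drug stopped being delivered in active form. An inactive lot would hide effects at both times, so it doesn't fit raised phospho-AMPK and lower counts at day 7. The aliquots would instead have to lose most of their potency over the next three weeks, which is unlikely for this fairly stable nucleoside frozen at neutral pH. Concurrent randomised controls also make age or handling a poor explanation.

The blot has a smaller limitation. Against actin, a higher signal could mean more AMPK protein or greater fractional phosphorylation. That affects the mechanism, but leaves the time course intact. Because tissue is taken a day after dosing, a normal signal also doesn't exclude a brief response to each injection.

The likeliest reading is a real, transient response followed by adaptation, through altered AICAR handling, feedback on AMPK or compensation among progenitors. The parallel changes don't establish that AMPK caused the fall, particularly as AICAR enters the brain poorly and has other targets.

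She should next blot total AMPK and phospho-ACC, add a 14-day group, and compare responses shortly after a dose in naive and 28-day-treated mice. A blunted response would support tolerance. With BrdU timing matched, Ki67 and doublecortin staining would show whether proliferation and neuron production both recover.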